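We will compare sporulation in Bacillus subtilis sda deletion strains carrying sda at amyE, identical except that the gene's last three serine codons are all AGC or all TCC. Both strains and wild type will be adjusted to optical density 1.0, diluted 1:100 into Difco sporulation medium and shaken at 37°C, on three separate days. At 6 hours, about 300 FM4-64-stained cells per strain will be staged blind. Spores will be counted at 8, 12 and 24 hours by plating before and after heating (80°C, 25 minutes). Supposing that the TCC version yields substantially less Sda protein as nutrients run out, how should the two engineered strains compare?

Sda inhibits the kinase KinA, holding back Spo0A phosphorylation. Cells with substantially less Sda as nutrients run out should therefore reach the threshold for sporulation sooner.

A growth difference could also shift results at fixed sampling times, but it would have to move the end of exponential growth appreciably. These strains encode the same protein at the same locus, differ by three synonymous codons and start at the same density. Sda also acts on sporulation entry and has little bearing on vegetative growth, so both cultures should exhaust the medium together.

At 6 hours, roughly two hours into stationary phase, earlier entry will appear as more cells with polar septa or engulfing forespores. Heat-resistant spores will probably be scarce in both strains at 8 hours, making 12 hours the more informative count. Wild type provides the reference for normal timing.

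The TCC strain should sporulate earlier than the AGC strain, with more sporulating cells at 6 hours and a higher spore fraction at 12 hours, and the gap should narrow by 24 hours.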